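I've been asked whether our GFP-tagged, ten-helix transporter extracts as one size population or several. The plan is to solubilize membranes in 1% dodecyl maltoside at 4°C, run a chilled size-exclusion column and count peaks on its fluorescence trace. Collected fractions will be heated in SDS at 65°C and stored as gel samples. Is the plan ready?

Counting molecular forms in a workflow with a harsh step makes me pause, since the step can add forms of its own. Multipass proteins heated in SDS, even at 65°C, can run mostly as an aggregate about 25% above the monomer. On a blot it passes for a glycoform, while the glycosylated monomer sits below prediction. Sorting that out takes a cold, mild extract run unheated.

For this to distort my count, however, the protein must be denatured before I measure it. My answer comes from the column trace, and the material passing the detector has met neither SDS nor heat. Nothing done to the fractions afterwards can add a peak to that record. I'll equilibrate the column and run the plan unchanged.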